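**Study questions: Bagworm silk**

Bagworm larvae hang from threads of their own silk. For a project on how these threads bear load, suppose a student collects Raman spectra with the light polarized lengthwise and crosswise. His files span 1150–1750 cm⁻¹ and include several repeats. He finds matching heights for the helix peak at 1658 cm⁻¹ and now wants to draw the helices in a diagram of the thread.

**1. Do the matching heights justify drawing helices pointing in all directions?**

They do not. When aligned with the thread, α-helices scatter more strongly lengthwise in amide I, and 3₁-helices more strongly crosswise. Similar contributions from the two would also produce matching heights.

**2. What should he measure to distinguish these possibilities?**

He needs the helical bands near 1266, 1241 and 1416 cm⁻¹, since a mixture that balances in amide I need not balance elsewhere. He should fit both spectra on their original relative scale with identical peak positions, widths and shapes. The heights give P = (I∥ − I⊥)/(I∥ + I⊥), and his repeats and refits give its uncertainty.

**3. Which outcome supports which drawing?**

A random arrangement is reasonable only if all these bands also sit close to zero with narrow error bars. Definite polarization at 1266 and 1416 cm⁻¹ supports oriented helices, probably of both kinds. A positive 1241 cm⁻¹ value alone might come from β-sheets. Because the two-helix interpretation is only lightly tested, he should seek solid-state ¹³C NMR support before labeling both types.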